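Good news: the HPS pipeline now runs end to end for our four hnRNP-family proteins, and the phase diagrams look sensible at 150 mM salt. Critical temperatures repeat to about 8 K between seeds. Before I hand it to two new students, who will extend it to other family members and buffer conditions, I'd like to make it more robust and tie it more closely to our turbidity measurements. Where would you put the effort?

I'd put most of the effort into comparing the same quantity in simulation and experiment. Your 8 K repeatability is adequate for broad comparisons, and model error is probably larger. Turbidity gives a cloud point at one concentration, so compare it with the dilute branch of the phase diagram rather than the critical temperature (Tc).

In order, I would do the following:

- Build an experimental benchmark. Measure saturation concentrations for all four proteins at two or three temperatures and salts, using the simulated constructs. Check turbidity onsets against supernatant concentrations after spinning at the same temperature, and fix the incubation time, since hnRNP droplets age.

- Test the model against it. Judge rankings and fold changes, and hold one protein out of any calibration. If the rankings fail, try CALVADOS 2 or Mpipi, which generally handle aromatic and arginine interactions better. For full-length proteins, consider CALVADOS 3 with restrained RRMs.

- Check electrostatics before scanning salt. Even with a cation–π correction, short-range attractions in HPS can swamp the Coulomb term and hide real salt dependence. Compare low-salt Tc with that term on and off, sampling to about 1% uncertainty. If they agree for a salt-sensitive protein, multiply the term by 2 and 4, leaving the screening length unchanged. Keep the smallest weight that resolves a shift in the right direction. It may not transfer across proteins or salts, so recheck rankings and measured boundaries.

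- Define which buffers it can represent. Standard HPS treats salt through screening and pH through fixed charges, so it misses specific ion effects and salting out. Its temperature scale is also only approximate.

- Automate the quality checks. Flag drifting densities, too few chain exchanges and critical fits that depend on one temperature point. Use three seeds by default, check one larger system, and treat differences below about 10 K as unresolved without more replicates.

- Freeze a reference case. Pin software versions, keep one configuration file per run, and add a quick test of energies on a stored configuration.

For their first task, have both students independently reproduce one existing phase diagram from your written instructions alone, which will expose whatever is undocumented. Then have them predict an aromatic mutant or a new salt condition before anyone measures it.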